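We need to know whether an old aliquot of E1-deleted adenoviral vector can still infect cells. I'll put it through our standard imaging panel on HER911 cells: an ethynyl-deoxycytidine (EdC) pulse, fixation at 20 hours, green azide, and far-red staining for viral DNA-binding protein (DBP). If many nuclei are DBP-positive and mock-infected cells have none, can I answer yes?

Your panel includes a label that the host must metabolize, and such labels can fail in particular lines, probably through poor enzymatic activation. Indeed, EdC doesn't usefully mark adenoviral DNA in HER911 or HEK293. Imaging DNA synthesis there calls for 5-vinyl-2′-deoxyuridine with an intercalating acridine orange–tetrazine, as ordinary tetrazines fail.

To mislead you, though, that failure would have to touch the evidence you're using, and yours is the antibody signal. Abundant nuclear DBP means that the vector entered cells and expressed a viral gene, however dark the green channel is. Run the panel as usual, and if DBP appears as you describe, report that the aliquot still infects cells.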